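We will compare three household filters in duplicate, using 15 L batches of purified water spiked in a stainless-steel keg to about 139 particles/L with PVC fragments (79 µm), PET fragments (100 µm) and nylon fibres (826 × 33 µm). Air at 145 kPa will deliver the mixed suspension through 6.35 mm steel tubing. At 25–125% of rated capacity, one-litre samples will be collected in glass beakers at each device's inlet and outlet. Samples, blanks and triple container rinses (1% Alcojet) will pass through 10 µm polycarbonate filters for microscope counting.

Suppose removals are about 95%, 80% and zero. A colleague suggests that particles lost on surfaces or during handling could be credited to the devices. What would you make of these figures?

I picture myself as a PET fragment in the keg. I am denser than water and sink at roughly 2 mm per second, so if mixing pauses I could reach the bottom within minutes. As a nylon fibre, I might instead snag on a fitting. Either way, I never reach the inlet sample, and because removal is calculated from measured inlet and outlet counts, no device gets credit for me.

Once in the narrow tubing, I am swept along in seconds at ordinary household flows, with little chance to settle. Neither the water nor the modest pressure dissolves or breaks me. In the beaker I wait, sink and perhaps cling to the glass, but three detergent rinses carry me onto the membrane. Even as a fibre arriving end first, I am about three times wider than its pores, so I stay there, intact and countable.

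Could I still go missing often enough to matter? Equal proportional losses from both samples cancel. To make an ineffective device show 80% or 95% removal, outlet recovery would have to be five or twenty times worse than inlet recovery despite identical handling. I see no reason for that, and the device showing zero removal demonstrates that particles can make the whole journey without appreciable extra loss.

I would therefore take the figures as real device performance. For an inlet near 139 particles per litre, the outlets carry about 7, 28 and 139. Two filters remove most of these particles, and the third removes essentially none.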